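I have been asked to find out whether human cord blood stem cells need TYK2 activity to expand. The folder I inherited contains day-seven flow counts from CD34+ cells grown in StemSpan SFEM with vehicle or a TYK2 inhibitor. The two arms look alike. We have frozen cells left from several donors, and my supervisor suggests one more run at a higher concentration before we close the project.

TYK2 carries type I interferon signals, so I need to question the medium first. SFEM contains albumin, and mouse stem cells grown in it differentiate and release inflammatory cytokines. These may substitute for the blocked signal, in which case more drug could still show nothing.

I'll split each donor between vehicle and inhibitor in both SFEM and a low-inflammation, albumin-free polyvinyl alcohol (PVA) medium suited to human cells. I'll titrate in PVA and confirm with a second inhibitor. On days 3 and 7, I'll count absolute phenotypic stem cells, since their percentage can rise as their number falls.

For each donor and medium, R is the inhibitor count divided by the vehicle count. If log(R in PVA) − log(R in SFEM) is reliably negative, inhibition is stronger in PVA.

This masking may not carry over to human cells, so I'll check that supernatant cytokines and differentiation actually differ between my media. Albumin could also bind the drug, which calls for measuring target engagement in both. Until then, I can only write "no defect detected in SFEM."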